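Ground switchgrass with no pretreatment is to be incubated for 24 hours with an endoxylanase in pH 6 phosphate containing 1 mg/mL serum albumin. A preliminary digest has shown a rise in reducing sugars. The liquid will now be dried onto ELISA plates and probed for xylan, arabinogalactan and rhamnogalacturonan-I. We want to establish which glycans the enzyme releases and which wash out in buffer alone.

A glycan gives a signal only if it enters the liquid, remains there during handling, and sticks to the well. Each requirement determines part of the procedure.

Entry happens even without enzyme, because raw grass sheds pectic arabinogalactans. We therefore need replicate no-enzyme biomass controls, along with enzyme-only blanks for background.

Remaining in solution is the critical requirement. The customary five minutes at 95 °C can remove much of the arabinogalactan and rhamnogalacturonan-I signal, probably because these glycans precipitate with attached proteins. Heating all tubes alike makes the loss invisible, and removing the solids first would leave those soluble proteins just as exposed. It follows that we should stop the reaction cold:

1. Chill the digests on ice for five minutes.
2. Centrifuge at 4,000 × g for 15 minutes at 4 °C.
3. Pass the cold liquid through low-binding 0.2 µm filters.
4. Snap-freeze single-use aliquots and hold them at −80 °C, lyophilizing any that need concentrating.
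5. Measure total sugar in one aliquot, and thaw the rest on ice just before coating.
6. Coat at a common dilution to compare release. For composition, dry 300 ng of glucose equivalents per well, such as 50 µL at 6 µg/mL.

Evidence for the loss is qualitative, and albumin may contribute, so we cannot correct by calculation. We heat an extra set of biomass controls and accept heat only for antibody groups that match the unheated set within replicate variation.

Our choice leaves the enzyme able to act during drying. We therefore add a little soluble xylan to clarified control liquid and coat it with and without freshly added enzyme. If enzyme lowers the signal, we read xylan from a heat-inactivated aliquot, keeping unheated liquid for pectins and arabinogalactans.

Finally, sticking requires long enough chains. Successful digestion can lower the xylan reading, so we confirm hydrolysis by reducing sugars or mass spectrometry.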